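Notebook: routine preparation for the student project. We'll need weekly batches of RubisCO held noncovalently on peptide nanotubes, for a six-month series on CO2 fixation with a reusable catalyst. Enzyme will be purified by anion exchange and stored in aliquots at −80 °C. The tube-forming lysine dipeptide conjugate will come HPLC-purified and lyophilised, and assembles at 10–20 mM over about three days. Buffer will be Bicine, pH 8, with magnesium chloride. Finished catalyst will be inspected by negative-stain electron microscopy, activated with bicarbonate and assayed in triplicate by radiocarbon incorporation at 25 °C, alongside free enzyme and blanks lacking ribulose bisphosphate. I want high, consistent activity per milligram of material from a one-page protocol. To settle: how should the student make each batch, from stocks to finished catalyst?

Activity per milligram depends on where both ingredients end up, so I will begin with the peptide. It needs three days at 10–20 mM to assemble. Having RubisCO present throughout would expose it to prolonged ageing and concentrated cationic amphiphile, and might bury some enzyme. Making the tubes first avoids that. Residual acid from HPLC purification could lower the pH, but ordinary adjustment when dissolving the powder handles it.

After three days, however, not all the peptide will be in tubes. Some will remain as monomers and small aggregates, which electron microscopy could easily miss. These carry the same lysine charges and exposed hydrophobic groups, so they could coat RubisCO, compete with tubes for it, or inactivate it. Their share may vary weekly, and simply diluting the assembly mixture carries them all forward. Pelleting the tubes before they meet the enzyme should remove most of them. Some peptide may redissolve afterwards, which favours prompt loading.

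The enzyme can likewise bind or stay in solution. Unbound RubisCO would fix radiocarbon in the first assay and then vanish on reuse, and neither the free enzyme comparison nor the blanks would expose that. Bicine and magnesium do not worry me, since they suit the enzyme and bicarbonate activation supplies the required carbamylation.

I would have the student assemble the peptide alone at a fixed concentration within the stated range, at pH 8, for three days. The first precaution is to ultracentrifuge the tubes, discard the supernatant and resuspend gently in fresh Bicine and magnesium buffer. The student should then promptly add freshly thawed RubisCO at a fixed ratio and allow roughly an hour of cold binding. The second precaution is to pellet and rinse away unbound enzyme before imaging, activating and assaying, expressing activity per milligram actually recovered. I am fairly confident this order lowers the risk of weak, variable batches, though less sure how damaging the free peptide would be.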